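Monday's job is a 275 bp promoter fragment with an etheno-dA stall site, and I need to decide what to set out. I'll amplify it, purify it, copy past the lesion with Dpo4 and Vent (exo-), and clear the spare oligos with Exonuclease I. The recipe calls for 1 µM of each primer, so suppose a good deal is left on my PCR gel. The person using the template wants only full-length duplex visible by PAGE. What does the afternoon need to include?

I need an extra silica column. My instinct is to pipette the nuclease into the finished bypass, but with primers and dNTPs still there, that can create primer dimers at 37 °C. The warning comes from people's bench work, with no controlled comparison, and I'm acting on it. Exonuclease I only eats single strands, so it wouldn't clear duplex dimers afterward.

I could go direct if my primers were undetectable, but they won't be. I'll purify immediately after bypass to remove the polymerases and nucleotides, restore a magnesium-containing exonuclease buffer, and only then digest.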